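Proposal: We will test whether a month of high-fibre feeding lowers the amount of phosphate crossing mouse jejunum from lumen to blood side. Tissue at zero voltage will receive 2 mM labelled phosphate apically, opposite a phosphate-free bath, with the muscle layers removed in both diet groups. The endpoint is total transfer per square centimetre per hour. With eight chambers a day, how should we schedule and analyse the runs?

Review: Many readers will ask whether fibre thickens the muscle and so slows the tracer, but you strip that layer away.

More interesting is that your measurement pools several processes. Pooling causes trouble when the result is attributed to just one, as when fluid drunk minus urine is called retained water although some leaves in stool. Here, saturated carriers can supply much of the flux despite weak expression, so a claim about paracellular permeability would require a matching flux under the reversed gradient.

But you ask how much crosses altogether. Phosphate carried through cells belongs in that answer as fully as phosphate slipping between them, and no division between the routes could change it.

Use all eight chambers in the absorptive direction. Run one mouse from each diet daily, four pieces apiece, and randomise chamber positions. Average within animals, then compare total transfer between diets with day as a block.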